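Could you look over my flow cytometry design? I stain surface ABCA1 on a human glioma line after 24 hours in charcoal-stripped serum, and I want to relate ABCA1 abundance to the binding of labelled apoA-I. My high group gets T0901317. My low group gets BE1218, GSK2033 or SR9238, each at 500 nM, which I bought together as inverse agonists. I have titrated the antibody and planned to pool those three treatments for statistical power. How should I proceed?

Let a staining pilot decide who belongs in the low group. Neither the inverse agonist label nor the shared biphenyl sulfone scaffold fixes direction, because close analogues favour different receptor-coregulator complexes. BE1218 can partially activate an ABCA1 reporter in astrocytoma cells, where GSK2033 and SR9238 suppress it. Pooling them could average a rise with two falls, whichever instrument reads the result.

1. Titrate each ligand separately in your glioma cells and medium, up to 1 µM initially. Include replicate cultures, matched vehicle and a T0901317 curve that reaches its plateau.
2. Using median fluorescence of live single cells, calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Keep negative values. A plateau near 100 marks a full agonist, a lower positive plateau a partial agonist, and a negative response a suppressor.
3. Form your groups from the values at 500 nM, leaving differences within replicate error unranked. Reserve a provisional intermediate group for BE1218.
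4. For support, measure recruitment of the coactivator SRC1 to each LXR isoform by TR-FRET. LXRβ potency is the better guide to ABCA1 potency, but take efficacy from the cells, since full recruitment can accompany partial induction. Corepressor release alone would mislead you, as SR9238 causes it while suppressing transcription.
5. Test non-recruiters for antagonism of 3 µM 24-hydroxycholesterol. Describe compounds that lower staining as suppressors, because they may be blocking endogenous sterols even in stripped serum.
6. Check ABCA1 mRNA and viability, particularly as surface protein need not follow transcription. Before crediting LXR, remember that T0901317 also activates PXR, and GSK2033 reportedly activates PXR, FXR and RXR.

The evidence on BE1218 is thin, comes from tumour lines and conflicts with earlier reports, so your pilot has the final say. Repeat it before moving to primary cells or animals, and assay other promoters or liver lipogenesis separately.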